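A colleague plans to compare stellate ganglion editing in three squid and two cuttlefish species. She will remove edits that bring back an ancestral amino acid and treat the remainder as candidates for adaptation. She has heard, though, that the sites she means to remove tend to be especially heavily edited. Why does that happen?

Restorative sites are indeed edited more often and more strongly than other nonsynonymous sites. They might be repairing harmful mutations, or both residues might be acceptable. Ancestry establishes only past tolerance of G, so her filter can understate adaptation.

Labs disagree on whether ancient recoding sites become G more slowly than synonymous edited sites, so she should compare them, varying species and the ancestral editing rule separately. I recommend then keeping restorative sites, calculating how many sites must prefer G if editability is worthless, and testing for the implied substitutions against nearby and distant backgrounds.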